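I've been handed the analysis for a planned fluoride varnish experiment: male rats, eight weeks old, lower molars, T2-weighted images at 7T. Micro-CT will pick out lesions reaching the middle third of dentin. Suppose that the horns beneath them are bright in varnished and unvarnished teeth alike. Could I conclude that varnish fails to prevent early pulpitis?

I'd be judging a treatment by whether a sign goes away, without asking whether health would make it go away. If the sign belongs to normal tissue, even perfect protection looks like failure.

So what would a fully protected pulp look like? Its horn would be bright. Sound molars at this age nearly always have bright horns, with no inflammatory cells, and the sparse inflammation under moderate caries looks no different. I could end up rejecting a varnish that works.

A bright horn can neither establish nor exclude early pulpitis, so I'll request matched CD43 and CD68 sections as the endpoint, plus sound eight-week-old teeth to map normal signal. On MRI I'll log horn-only brightness as indistinguishable from normal. For later disease I'll search adjacent slices for wider coronal brightness, without expecting a higher peak, and treat a dark zone at any exposure as probably severe.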